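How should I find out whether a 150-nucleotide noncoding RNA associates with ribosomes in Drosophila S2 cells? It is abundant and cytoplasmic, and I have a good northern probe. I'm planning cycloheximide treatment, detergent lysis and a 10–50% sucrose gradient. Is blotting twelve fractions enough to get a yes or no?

Twelve fractions will do, but a signal at the top would not amount to a no. In cultured human cells, a ribosome-associated small RNA can run entirely light in a native gradient. That is reason to check in fly cells, although the remedy isn't established there.

Treat parallel cultures with 0, 0.5, 1 and 2% methanol-free formaldehyde in serum-free medium for 10 minutes at room temperature. Include the 2% even though it is well above customary doses. Quench with 100 mM glycine, wash, and lyse with detergent and sonication, keeping cycloheximide present. Record lysis yield, and expect wider absorbance peaks.

Probe for your RNA and an unrelated cytoplasmic small RNA of similar abundance, and calculate each one's share at 40S or heavier. If yours travels with ribosomes unfixed, stay native. If it alone shifts with fixation, take the lowest dose giving near-maximal retention and good lysis. If both shift alike, suspect bystander capture and reduce the dose. If neither moves, make no claim of association.

Before reporting a positive from fixed cells, pull down aptamer-tagged RNA from unfixed cells, alongside the aptamer alone, and blot for ribosomal proteins.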